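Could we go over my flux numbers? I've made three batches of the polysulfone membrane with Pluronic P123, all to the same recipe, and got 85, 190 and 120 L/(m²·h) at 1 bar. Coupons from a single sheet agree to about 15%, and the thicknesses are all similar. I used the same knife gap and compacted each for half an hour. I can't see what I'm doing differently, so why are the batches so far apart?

The likeliest cause is uncontrolled casting conditions, especially humidity and the time before immersion. A twofold spread is well beyond your 15% coupon scatter, and flux is governed by a thin skin that can change without affecting overall thickness.

I'd check these in order:

- Moist air starts phase separation before the bath does. Fix the delay, say at 10 seconds, record humidity and cast in an enclosure if it varies.
- Bath temperature and accumulated solvent change the pores. Use fresh water each time, held within a degree or two.
- The dopes may differ in water content or P123 distribution. Dry the polymer, use dry solvent, and standardise mixing and resting times. P123 is a paste, so melt it gently and mix before weighing.
- Washing removes some P123, and drying can collapse pores. Give every sheet the same soak, such as 48 hours, and keep it wet.

First, rule out the test by running coupons from all three batches on one day, compacting until flux is steady. Water flux changes by 2 to 3% per degree, so record temperature.

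If the gap remains, cast all three dopes in one session, making fresh ones if necessary. Agreement points to casting conditions, and disagreement points to dope preparation. Measure BSA rejection too, since a low value alongside the 190 would suggest larger pores or defects.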